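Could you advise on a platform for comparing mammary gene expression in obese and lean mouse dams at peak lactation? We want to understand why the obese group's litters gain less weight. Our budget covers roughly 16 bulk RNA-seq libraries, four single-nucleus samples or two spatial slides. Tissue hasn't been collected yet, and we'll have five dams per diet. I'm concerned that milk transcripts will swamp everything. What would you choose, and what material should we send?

Choose bulk RNA-seq on all ten dams, one library each. You need biological replication to detect a diet effect, and two dams per group for single-nucleus work would give you too little. Spatial slides have the same weakness, and abundant milk RNA tends to spread into neighboring spots.

Milk transcripts will probably take over half your reads, but depth handles that. Put the money for the six spare libraries toward about 60 to 80 million paired-end reads per sample, using stranded poly(A) libraries. Even if 80% go to milk genes, you'll retain 12 to 16 million. Normalize with DESeq2 or edgeR's TMM, and check that the conclusions hold with the major milk genes excluded.

Standardize litters to six to eight pups by day 2, ideally fostered from lean dams, and weigh them daily. Collect at day 10 to 12, at the same time of day, alternating groups and keeping the interval since nursing consistent. Don't fast the dams, because mammary lipogenesis falls quickly.

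Inspect all five gland pairs and note which teats are suckled. Weigh one inguinal (number 4) and one thoracic (number 3) gland, remove the lymph node and muscle respectively, and snap-freeze 30 to 50 mg pieces from a consistent region of each, without pooling. Extract with TRIzol or QIAzol, spinning off the fat before adding chloroform, then use a column with DNase. Send about 1 µg of total RNA per dam, with a RIN of at least 7, for preparation in one batch.

Fix the opposite glands for histology, and check both positions, including pSTAT3 and cleaved caspase-3, before choosing which to sequence. Number 3 can involute early while number 4 looks nearly normal, though whether obesity causes this is uncertain. Send number 4 from every dam unless the diet effect is clearly greater in suckled number 3 glands, in which case use that position throughout. Obese glands often contain more fat and fewer alveoli, which can masquerade as reduced expression of secretory genes, so measure epithelial area and compare it with epithelial and adipocyte markers. I'd avoid sorting cells, since lactating alveolar cells survive dissociation poorly. Also measure milk yield by weigh-suckle-weigh and bank some milk, as expression alone won't tell you whether the pups get less milk or poorer milk.

Keep spare frozen pieces. Single-nucleus sequencing becomes the better follow-up if the bulk results point to a shift in cell populations.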